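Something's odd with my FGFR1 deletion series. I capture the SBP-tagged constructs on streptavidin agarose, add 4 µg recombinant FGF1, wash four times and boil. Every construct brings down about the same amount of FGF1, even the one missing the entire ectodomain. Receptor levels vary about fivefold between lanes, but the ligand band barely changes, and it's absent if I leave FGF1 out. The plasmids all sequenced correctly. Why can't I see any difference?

Most likely FGF1 is sticking to the streptavidin agarose, which it can bind strongly, so the signal ignores both receptor amount and the ectodomain. Resins may differ, so check by adding FGF1 to beads alone and beads with untransfected lysate. A band in both implicates the resin or tube, while one only with lysate suggests captured cell material, such as heparan sulfate proteoglycans.

Switch to FGF2, which can give less background despite being more basic. Start with 5 µg, wash with lysis buffer containing 0.3% Nonidet P-40, then PBS, and confirm that empty beads retain much less than full-length receptor. Titrate down before comparing affinities.

If you need FGF1, say for IIIb isoforms, try 100 to 200 ng, block with 1% BSA, and wash with 0.1% Triton and 300 mM NaCl. Try about 10 µg/mL heparin too, which stabilizes FGF1 and supports receptor binding.

With either ligand, change tubes at the last wash and elute with 2 to 5 mM biotin, since boiling releases everything stuck to the beads. Optimize on full-length versus ectodomain-deleted receptor, and test magnetic beads with ligand alone if background persists.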